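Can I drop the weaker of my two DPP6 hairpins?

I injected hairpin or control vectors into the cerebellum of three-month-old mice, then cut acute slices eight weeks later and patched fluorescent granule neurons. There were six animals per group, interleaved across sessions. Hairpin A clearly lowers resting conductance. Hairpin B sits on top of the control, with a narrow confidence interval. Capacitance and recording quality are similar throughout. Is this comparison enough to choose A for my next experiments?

Yes, go ahead with A. A working DPP6 hairpin can look inactive when granule neurons are recorded while still developing electrically, as they are after 8–10 days in culture. In that setting, you would wait until days 14–18 and confirm maturity, because matched controls cannot reveal an effect that has yet to appear.

Your neurons come from adult mice and have carried the hairpins for eight weeks, so that concern does not apply. Compare G = ΔI/ΔV between groups as usual, with animals as replicates, and report that B had little or no effect.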